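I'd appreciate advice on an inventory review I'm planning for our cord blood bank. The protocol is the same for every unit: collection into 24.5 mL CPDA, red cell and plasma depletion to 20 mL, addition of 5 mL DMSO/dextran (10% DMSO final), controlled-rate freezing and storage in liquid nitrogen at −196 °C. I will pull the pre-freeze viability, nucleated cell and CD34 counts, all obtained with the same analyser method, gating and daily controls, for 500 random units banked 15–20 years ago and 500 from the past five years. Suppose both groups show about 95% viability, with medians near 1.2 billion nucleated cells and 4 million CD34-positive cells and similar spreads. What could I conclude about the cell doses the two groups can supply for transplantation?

You could conclude that the older and newer units offer essentially the same cell doses, so a unit's age alone is no reason to pass it over.

Your counts were taken before freezing, which raises the question of whether the older units have since lost more cells. That would require deterioration during storage, and at −196 °C metabolism and chemical degradation have effectively stopped. Most damage occurs during freezing and thawing, which each unit undergoes once, with the same cryoprotectant and protocol. Some loss is therefore expected in both groups, but an extra 10–20 years in liquid nitrogen should add very little. With consistent measurements and 500 random units per group, the comparison is sound.

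Pre-freeze counts are also the usual basis for selecting units. At typical single-unit minimums of 25 million nucleated cells and 150,000 CD34-positive cells per kilogram, a median unit would cover roughly 48 kg by nucleated cells and 27 kg by CD34. In either group, it would suit a child, while adults would generally need your largest units or two units.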